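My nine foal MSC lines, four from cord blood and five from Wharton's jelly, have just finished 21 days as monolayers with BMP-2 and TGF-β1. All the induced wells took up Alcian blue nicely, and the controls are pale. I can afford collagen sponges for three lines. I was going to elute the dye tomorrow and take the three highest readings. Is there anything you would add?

Photograph the wells before you elute, because elution erases where the stain sits. Poor cartilage formers can be just as blue as good ones, with the colour inside their cells, and pale controls don't exclude that. Examine coded wells at 10× and 20× in brightfield and phase contrast, counting only fields with blue matrix outside the cell outlines. Choose lines by how far that fraction reproducibly exceeds their controls, favouring cord blood in a tie. Drop any with only intracellular blue. This ranking is unvalidated, so check the sponges for type II collagen and safranin O staining at day 28.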